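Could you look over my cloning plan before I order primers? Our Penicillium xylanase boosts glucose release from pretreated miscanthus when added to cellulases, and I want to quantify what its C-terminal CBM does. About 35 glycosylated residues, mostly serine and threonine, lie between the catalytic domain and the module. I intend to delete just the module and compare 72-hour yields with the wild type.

Order primers for two deletions. Those 35 residues could handicap your planned mutant on miscanthus, exaggerating the CBM's importance. Remove them too in a second mutant, stopping a few residues beyond the last catalytic helix, as closer cuts risk instability. Compare melting temperatures.

From wide titrations, read off each protein's molar dose at matched glucose yield. Report shortest/wild type as the combined benefit of CBM and linker. The literature is divided on linker penalties, so test yours: a longer-mutant/shortest dose ratio convincingly above one reveals it. Show both ratios.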